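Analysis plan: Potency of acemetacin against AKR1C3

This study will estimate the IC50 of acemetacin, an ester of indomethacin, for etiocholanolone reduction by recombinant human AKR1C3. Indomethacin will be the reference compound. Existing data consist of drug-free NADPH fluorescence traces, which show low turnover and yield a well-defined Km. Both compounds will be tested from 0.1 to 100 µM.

Such traces combine enzymatic NADPH consumption with signal loss that occurs without enzyme. Inhibition and subsaturating substrate reduce the enzymatic share, and indomethacin also quenches the emission. Blanks can therefore decline more steeply than complete mixtures, producing negative rates however well Km was determined. Calibrating NADPH at every drug level would leave those rates negative. The primary outcome will consequently be product concentration in stopped reactions, measured by GC-MS, because product has essentially no background.

**Incubation.** A pilot will confirm linear formation of one product, 5β-androstane-3α,17β-diol. Triplicates will contain drug, about 1 µM enzyme and 12 µM NADPH at pH 7.4. Each run will include solvent-matched controls and enzyme-free blanks with drug. Following three minutes at 37 °C, 7 µM substrate will start the reaction, and 200 µL cold acetonitrile will end it 1000 seconds later.

**Preparation.** Samples will receive methyltestosterone as internal standard before protein is pelleted. Supernatants will be mixed with 1 mL buffer and extracted with 5 mL tert-butyl methyl ether. Dried residues will be derivatised in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) for 30 minutes at 75 °C.

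**Acceptance.** Substrate and product must separate on a nonpolar column, and blanks must be free of product. Product/internal-standard area ratios will be calibrated against authentic diol with 1/x weighting. Peaks with signal-to-noise below 10 will be reported as unquantifiable.

**Estimation.** Rates will be calculated as v = [product]/time and normalised to the uninhibited rate as A = 100 × v/v₀. Fitting A = 100/[1 + ([I]/IC50)^h] will give each IC50 and slope factor h.

**Limits.** The rationale rests on indomethacin alone, and acemetacin may behave differently. Fluorescence will be recorded during the same incubations and considered for later work only if inhibited slopes clearly exceed matched blanks and track product formation.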